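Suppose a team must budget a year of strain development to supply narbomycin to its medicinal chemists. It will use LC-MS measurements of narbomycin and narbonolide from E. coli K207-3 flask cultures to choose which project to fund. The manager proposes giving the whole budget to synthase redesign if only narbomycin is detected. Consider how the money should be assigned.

Would that result justify the spending?

No. Desosamine genes can depress molar output roughly 30-fold without leaving any detectable narbonolide.

Which measurement should guide the budget?

Sum the moles of both compounds in the producer, and compare that with a matched strain lacking the sugar genes. The gap shows how much output is being lost.

What gets funded first?

Fund the synthase if both strains barely produce, or if totals match with full conversion. If the producer lags badly, fund deletion of host pathways sharing desosamine's TDP-sugar precursor, which increases titre more than tenfold.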